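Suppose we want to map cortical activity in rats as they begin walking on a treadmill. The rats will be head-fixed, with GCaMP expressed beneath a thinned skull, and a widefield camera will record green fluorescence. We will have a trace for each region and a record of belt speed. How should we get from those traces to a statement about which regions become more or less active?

Begin with what the camera collects. A simple model is

F = B + S(1 + c)(1 + a),

where B is background, S is resting indicator fluorescence, c is the fractional change due to calcium, and a is any other fractional change accompanying movement. For small changes,

ΔF/F ≈ w(c + a), with w = S/(S + B).

Reading this as calcium assumes that a is negligible. In mice imaged through cleared skull, that assumption fails, because calcium-insensitive GFP brightens quickly at running onset and then slowly dims. For rats with thinned skull, a needs measuring.

GFP sets c to zero, leaving ΔF/F ≈ w′a, where w′ is the control's own weighting. Subtracting this from the GCaMP trace gives wc + (w − w′)a, so differences in brightness and background make subtraction only approximate.

Therefore, image two or three GFP-only rats with matching skull thinning, expression pattern, optics and walking. Process both groups identically, and plot regional onset averages before and after correction. Attribute early or late changes to calcium where they clearly exceed the GFP changes, and withhold the claim where they are comparable.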